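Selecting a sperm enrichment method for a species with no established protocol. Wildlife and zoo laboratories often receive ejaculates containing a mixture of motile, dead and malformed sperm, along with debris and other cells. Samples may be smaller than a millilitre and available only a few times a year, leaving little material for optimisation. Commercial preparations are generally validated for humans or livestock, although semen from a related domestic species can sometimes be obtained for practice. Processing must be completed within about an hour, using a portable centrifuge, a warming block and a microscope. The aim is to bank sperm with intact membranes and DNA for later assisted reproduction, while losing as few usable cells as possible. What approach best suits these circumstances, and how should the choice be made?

Single-layer centrifugation through silane-coated silica is the best default. It needs little optimisation, removes much of the debris and enriches for intact sperm, usually with better recovery than swim-up.

1. Choose a colloid sold for the closest domestic relative, and rehearse on that species, including freezing and thawing.
2. Assess the ejaculate and dilute it at least 1:1 in warm buffered medium, to below 100 million sperm/mL.
3. Layer up to 0.5 mL over 1 mL of colloid in a narrow conical tube, initially committing only part of the sample.
4. Spin at 300 × g for 15 to 20 minutes, collect the pellet with a clean tip and wash for five minutes.
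5. Compare count, motility and eosin-nigrosin viability with the starting sample, saving aliquots for later DNA testing.

Judge success by the total number of usable sperm recovered, ultimately after thawing. Keep every layer until it has been examined. Many motile sperm held above the pellet suggest that the colloid is too dense, and they can be rescued by dilution and centrifugation.

Selection is not always worthwhile. Samples that are already good, or contain very few sperm, are better simply extended or gently washed before freezing, with selection left until thawing. Swim-up suits vigorous samples when only a few sperm are needed. For an irreplaceable male, always bank an unselected portion.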